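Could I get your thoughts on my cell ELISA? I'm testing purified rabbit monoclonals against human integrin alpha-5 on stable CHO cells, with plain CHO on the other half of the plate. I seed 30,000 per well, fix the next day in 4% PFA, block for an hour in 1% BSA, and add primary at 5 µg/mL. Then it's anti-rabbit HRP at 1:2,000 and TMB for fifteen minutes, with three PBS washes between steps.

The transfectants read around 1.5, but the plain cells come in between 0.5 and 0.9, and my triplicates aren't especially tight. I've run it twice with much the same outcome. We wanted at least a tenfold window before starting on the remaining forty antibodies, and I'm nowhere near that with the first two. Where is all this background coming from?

My best bet is too much antibody combined with too little washing. Both 5 µg/mL of a rabbit monoclonal and secondary at 1:2,000 are generous, and loose triplicates suggest residual conjugate or uneven cell loss. The other serious candidate is real binding, because CHO cells express hamster alpha-5, which your antibodies may recognize. Endogenous peroxidase is a distant third.

One plate should separate these. On both cell lines, cross primary at 5, 1, 0.2 and 0.04 µg/mL with secondary at 1:2,000, 1:10,000 and 1:20,000, in duplicate for one antibody. Use the remaining wells for secondary alone, irrelevant rabbit IgG at 5 µg/mL, cells with TMB alone, and the full protocol without cells. Block and dilute in 5% serum from the secondary's host species plus 1% BSA, and give five gentle washes with short soaks in PBS containing 0.05% Tween 20.

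If secondary alone is high, dilute it or switch to a cross-adsorbed conjugate. If irrelevant IgG matches your background, it's general stickiness, and less primary should fix it. Color in cell-free wells means poor blocking or washing, while color with TMB alone calls for 0.3% hydrogen peroxide for 20 minutes after fixation. If all those controls are clean but plain CHO still binds your antibody, suspect hamster alpha-5. Blocking won't remove that, so use alpha-5-deficient CHO-B2 cells or a knockout as your negative.

For the scatter, look at the monolayers just before adding TMB. Bare patches mean you need gentler pipetting or polylysine coating. Stop the reaction with acid at consistent times, and subtract the reagent blank before calculating ratios.

Should the window stay narrow, stain live cells on ice and read by flow, which avoids fixation artifacts and intracellular background. I'd also validate the window with a known human-specific alpha-5 antibody and its matching secondary. Your first two may simply cross-react, and that shouldn't hold up the other forty.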